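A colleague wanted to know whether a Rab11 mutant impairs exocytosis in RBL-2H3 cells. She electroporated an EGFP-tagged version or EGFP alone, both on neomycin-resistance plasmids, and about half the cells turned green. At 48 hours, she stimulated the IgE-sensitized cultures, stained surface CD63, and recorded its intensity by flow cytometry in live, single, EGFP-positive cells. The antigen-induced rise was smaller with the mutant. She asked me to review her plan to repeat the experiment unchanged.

Transfection of only half the culture causes trouble when the readout pools a whole well. In a β-hexosaminidase assay, for example, untransfected cells add their normal secretion and conceal roughly half the construct's effect. There it can be worth applying 0.6 mg/ml G418 between 24 and 48 hours to enrich the transfectants.

Her measurement, however, was made cell by cell within an EGFP-positive gate. Untransfected cells contribute nothing to the CD63 intensity she compares, so they cannot dilute it. Adding G418 would cost cells and introduce a drug exposure to remove a population that she already excludes.

She should go ahead as planned. She should set the gate with EGFP-negative cells, check compensation, and compare the constructs over similar EGFP intensities. Each construct needs its own unstimulated sample, so that a changed baseline is not mistaken for a changed response. If the smaller rise holds across independent electroporations, she can conclude that the mutant reduces antigen-induced CD63 exposure in the cells that express it.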